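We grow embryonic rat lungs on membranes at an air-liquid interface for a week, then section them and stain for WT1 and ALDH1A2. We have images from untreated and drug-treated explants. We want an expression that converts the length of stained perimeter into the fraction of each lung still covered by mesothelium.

Staining requires both cells and expression. Ignoring misplaced signal, stained fraction F = C × p, where C is true coverage and p is the fraction of mesothelium that stains. Thus F measures coverage only when p approaches one.

In E12.5 mouse lungs cultured this way, WT1, ALDH1A2 and KDR are unreliable even untreated, unlike ACTA2, TAGLN, EMCN and POSTN. Evidence is thin, so check rats by staining week-old controls beside uncultured lung. Unless those controls show reproducible outlines, C is unknown on every surface. Report "not assessable", and count no defect.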